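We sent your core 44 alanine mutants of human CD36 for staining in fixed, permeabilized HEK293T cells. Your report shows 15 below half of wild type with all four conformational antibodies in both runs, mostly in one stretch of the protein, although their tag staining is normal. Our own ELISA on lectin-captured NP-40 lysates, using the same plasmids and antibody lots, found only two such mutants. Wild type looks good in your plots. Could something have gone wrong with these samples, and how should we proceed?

A sample problem is unlikely, since folding calls can differ widely between these two formats, and our best bet is that most of these 15 mutants really do fold poorly. Their tag staining is normal, the loss repeats across four antibodies and two runs, and the positions cluster as you would expect for a structurally sensitive region.

The cause is uncertain, but the two assays probably see different populations. Permeabilized staining includes all the CD36 in the cell, including misfolded protein held in the ER. A lectin such as WGA favors mature glycans, so it enriches molecules that have passed quality control. Even a small folded fraction can then read like wild type, particularly if the wells saturate or the signal is normalized to captured protein. This explanation is weaker if you used ConA, which also captures ER forms. With any lectin, though, detergent may change epitope exposure and excess antibody can hide partial losses, so passing the ELISA does not establish normal folding in the membrane.

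The quickest test uses your remaining lysates. Take wild type, four or five discordant mutants and one that failed your ELISA, and blot for the tag with no treatment, Endo H and PNGase F. Mostly Endo H sensitive protein, with little of the mature form near 88 kDa, would indicate retention. Then repeat the ELISA with anti-tag capture and titrated antibodies across a lysate dilution series, where those mutants should drop if lectin selection or saturation hid the defect.

The second possibility is that the mutants fold but are unusually sensitive to fixation or permeabilization, which a good wild type would not reveal. To test this, we would stain the same subset live, fixed only, and fixed and permeabilized. Normal maturation and live staining would point to our preparation, and the panel should then be rescored on live cells. Since neighboring mutants often occupy neighboring wells, that run should use a shuffled layout to exclude a plate position effect.

For now, please treat the 15 as probable folding or maturation mutants, note which calls depend on the format, and leave all 15 out of any epitope or binding site assignments. If you need them for functional work, try expression at 30°C or more conservative substitutions, and compare them with wild type at matched surface levels.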